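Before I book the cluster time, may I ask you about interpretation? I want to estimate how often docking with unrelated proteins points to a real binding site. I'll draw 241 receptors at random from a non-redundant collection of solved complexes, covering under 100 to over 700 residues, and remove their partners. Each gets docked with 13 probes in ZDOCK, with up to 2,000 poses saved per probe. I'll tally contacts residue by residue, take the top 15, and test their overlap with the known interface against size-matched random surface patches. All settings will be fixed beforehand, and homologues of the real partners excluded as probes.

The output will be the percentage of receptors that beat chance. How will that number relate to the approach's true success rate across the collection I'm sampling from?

Let me start with what could push the sample away from the collection. The size range catches my eye, because 15 residues cover much more of a small protein's surface than a large one's, and 2,000 poses sample a large surface more thinly. Success may well depend on size. But each receptor is compared with size-matched patches on its own surface, and a random draw represents small and large proteins in proportion, on average. Size would only bias the overall figure if your selection favoured one end of the range, and it doesn't.

Fixing the settings beforehand means you aren't tuning to these particular receptors, and excluding partner homologues stops the probes from giving away the site. So you are applying one fixed test to a random sample and counting the passes, which leaves ordinary sampling error.

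With 241 receptors, the standard error is largest at a success rate of 50%, where it is the square root of 0.25/241, or about 3.2 percentage points. That gives a 95% margin of roughly 6 points, narrowing to about 5 if the rate is near 20% or 80%. It would be a little tighter if you are drawing a sizeable share of the collection.

Your percentage will be an unbiased estimate of how often this procedure beats chance across the collection, and will very likely fall within about 6 points of the true rate.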